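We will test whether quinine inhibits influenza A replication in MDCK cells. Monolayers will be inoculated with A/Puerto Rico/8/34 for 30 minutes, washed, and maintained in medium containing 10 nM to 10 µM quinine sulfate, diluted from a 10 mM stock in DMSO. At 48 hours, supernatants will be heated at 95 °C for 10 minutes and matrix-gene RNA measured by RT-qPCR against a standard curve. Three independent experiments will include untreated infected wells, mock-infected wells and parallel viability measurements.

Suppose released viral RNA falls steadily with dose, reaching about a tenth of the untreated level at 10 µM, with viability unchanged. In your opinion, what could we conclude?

Because your comparison wells are untreated, the first thing to weigh is the solvent, which rises along with the quinine. Diluting a 10 mM stock to 10 µM gives 0.1% DMSO, with 0.01% at 1 µM and less below that. To explain your result, 0.1% would have to cut viral output by about 90% without affecting viability. MDCK cells and influenza generally tolerate that level well, and appreciable effects are more typical around a percent or above. A matched vehicle well is worth including, but DMSO is a very unlikely explanation for a tenfold fall.

I also considered whether reading heated supernatant directly could mislead you. Medium can inhibit RT-qPCR, and heating can cost some RNA, but every sample shares the same medium and treatment. The drug would have to cause a selective shift of about 3.3 cycles, which is implausible for micromolar quinine diluted further into the reaction. Leftover inoculum should be small after washing and similar across wells, so it would, if anything, understate the inhibition. Unchanged viability also makes a simple loss of producer cells unlikely.

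You could reasonably conclude that quinine inhibits PR8 replication in MDCK cells in a dose-dependent way, reducing released viral RNA by about 90% at 10 µM without detectable toxicity. Since the drug goes on after inoculation and you read at 48 hours, the experiment doesn't identify the affected step, which could include entry in later rounds of infection. A plaque or TCID50 assay would let you put a figure on infectious yield as well. When reporting potency, state whether the molarity refers to the salt or the base, as quinine sulfate contains two quinine molecules per formula unit.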